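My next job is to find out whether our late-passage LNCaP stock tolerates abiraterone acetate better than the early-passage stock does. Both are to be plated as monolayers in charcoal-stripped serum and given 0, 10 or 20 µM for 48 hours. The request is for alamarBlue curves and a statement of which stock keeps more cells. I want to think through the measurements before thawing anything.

I could easily end up calling the brighter stock resistant. These are just the conditions in which abiraterone acetate drives alamarBlue upward with dose, while DNA and ATP stay put or sink a little. The stocks might differ in that extra signal and still keep equal numbers of cells.

My usual safeguards will not settle it. The drug gives a clean blank without cells, and at 10 µM LNCaP cells look much as usual although their signal is already inflated.

So I will read the dye, lyse the same wells and run PicoGreen, expressing each readout relative to that stock's own vehicle. Relative DNA will be my estimate of cells remaining. Dividing relative fluorescence by relative DNA will reveal extra signal wherever the answer exceeds one.

I also want a duplicate plate for CellTiter-Glo and some wells to count, since a close fit between DNA and actual counts is still an assumption here.

I will call the late stock more tolerant only if it repeatedly retains a larger fraction of its DNA and those checks support the difference.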